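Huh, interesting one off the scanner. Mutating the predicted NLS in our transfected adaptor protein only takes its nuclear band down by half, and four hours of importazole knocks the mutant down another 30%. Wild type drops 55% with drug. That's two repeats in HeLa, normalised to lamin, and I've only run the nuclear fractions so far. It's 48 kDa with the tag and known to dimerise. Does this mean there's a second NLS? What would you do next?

Not necessarily. Importazole can lower the overall level of a transiently expressed protein within a few hours, so the mutant's 30% drop may just mean less protein. That doesn't happen with every protein or system, so check yours.

First, I'd run the matching cytoplasmic fractions, with tubulin on both sets to check carryover. In a third repeat, add a non-nuclear control with the same tag and promoter. It may not track your adaptor, so blot drug and vehicle whole-cell lysates for every construct. Lamin corrects for loading but not expression, so a less abundant mutant could also skew your numbers. The cytoplasmic band may weaken even with import blocked. You want to see nuclear loss exceed the general decline and the nuclear to cytoplasmic ratio fall, ideally by immunofluorescence too, as 30% from two blots could be noise.

If it holds, my first bet is that the mutant dimerises with endogenous wild-type protein and rides in on its NLS, which would still be importazole-sensitive. The mutation could also have left a partly working NLS, especially if it's bipartite. A second NLS or another binding partner comes after those. A 48 kDa monomer may also diffuse in slowly, though that wouldn't explain a lower ratio with drug.

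To separate these, combine the NLS mutation with one that disrupts dimerisation, or knock down the endogenous protein with a UTR-targeting siRNA that spares your construct. Losing the remaining nuclear signal would support piggybacking. Also look for another basic cluster about 10 to 12 residues either side of your site, and mutate both if there is one.

If import survives all that, fuse fragments to GFP-GST, which is too large to diffuse in readily, and map the region responsible.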